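Anyone comparing photosystem spectra would assume that a reproducible difference reflects the complexes' own pigments. However, loosely attached pigment also absorbs, and if one strain consistently carries more through purification, every replicate repeats the false difference.

Likewise, cells that pick up a secreted chemokine stain positive in sample after sample, just like the cells that make it, because staining after permeabilization includes the surface. Repetition cannot separate what adheres from what belongs.

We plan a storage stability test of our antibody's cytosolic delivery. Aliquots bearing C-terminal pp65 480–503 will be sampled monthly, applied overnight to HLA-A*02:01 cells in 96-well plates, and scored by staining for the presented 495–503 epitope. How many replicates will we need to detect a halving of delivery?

That depends on how much signal requires entry, since any contribution from outside persists when entry fails. Our counterpart of captured chemokine is fusion loaded directly onto surface MHC-I, which its finished epitope C-terminus allows. This can dominate staining, so a deteriorated batch could pass with tight error bars. Change the reporter before choosing a number.

1. Use pp65 480–516. Its 13-residue native tail blocks surface loading, while tails shorter than seven also prevent presentation after uptake.
2. Starting near 4 µM, require staining after 18 hours at 37 °C and none after three hours at 4 °C.
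3. Confirm that an escape-deficient carrier gives background.
4. Calculate replicates from the day-to-day variation of the validated 480–516 fusion.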